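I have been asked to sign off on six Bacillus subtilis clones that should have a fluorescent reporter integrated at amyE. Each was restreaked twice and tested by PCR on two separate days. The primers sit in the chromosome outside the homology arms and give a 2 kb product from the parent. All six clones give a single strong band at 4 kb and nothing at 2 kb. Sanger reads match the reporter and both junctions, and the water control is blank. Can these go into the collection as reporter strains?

What matters most is asking what a clone without the reporter would have shown in this reaction. Its own chromosome would have supplied plenty of template for the 2 kb product, and that band is missing from all six lanes.

I would distrust a repeatable, correctly sequenced band if both primers lay inside the gene, as they often do when isolates from food or animals are screened. A noncarrier then offers no competing product, so a minute amount of stray template can make it look positive, even after restreaking. In that case I would need qPCR showing about one or more copies per genome, or a genome sequence.

Here, the primers amplify the locus whether or not it holds the insert. A trace of the long version could not displace an abundant short version, which also amplifies more easily. The 4 kb band therefore represents the clones' own chromosomes, and the usual reading stands.

I will record all six as confirmed integrants, file the gels and reads, and freeze the stocks.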